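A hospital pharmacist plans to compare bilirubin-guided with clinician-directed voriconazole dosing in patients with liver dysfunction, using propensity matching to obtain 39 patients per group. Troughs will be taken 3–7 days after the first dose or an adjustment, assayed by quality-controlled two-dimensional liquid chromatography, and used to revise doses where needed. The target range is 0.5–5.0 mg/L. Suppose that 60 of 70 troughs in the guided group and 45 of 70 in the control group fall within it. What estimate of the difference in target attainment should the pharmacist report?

The raw proportions are 85.7% and 64.3%, a difference of 21.4 percentage points. Treating troughs as independent, I get a standard error of 7.1 points and a 95% interval of roughly 8 to 35.

But 70 troughs come from 39 patients, so I should ask how much repeat sampling matters. That is only 1.8 per patient. A within-patient correlation of 0.3 to 0.5 would inflate the variance roughly 1.2 to 1.4 times, somewhat more with uneven sampling, whereas it must rise about 2.4 times for the interval to reach zero. Could a few difficult patients create the gap? They would have to contribute most of the 15 excess control failures. Both groups have the same number of samples, and revising doses after a miss works against long runs of failures, so that seems unlikely. Dose revision in both groups should, if anything, narrow the difference.

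I also wonder about timing. Voriconazole's half-life can stretch from several hours to days in liver dysfunction. With a one-day half-life, a day-three sample is near steady state, but with a four-day half-life and no loading dose, days three to seven reach only about 40 to 70% of it. Some acceptable troughs could therefore rise later. However, both groups share the sampling window, loading doses reduce the shortfall, and these are the concentrations patients actually experienced. This limits claims about steady state without invalidating the comparison of monitored troughs.

I would report about 21 percentage points higher target attainment with bilirubin-guided dosing, 85.7% versus 64.3% of troughs. The 95% interval should be roughly 5 to 38 points, with the final limits calculated from the patient-level data, allowing for clustering and matching. I would describe it as an association in a matched cohort, for troughs drawn 3–7 days after starting or adjusting treatment.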